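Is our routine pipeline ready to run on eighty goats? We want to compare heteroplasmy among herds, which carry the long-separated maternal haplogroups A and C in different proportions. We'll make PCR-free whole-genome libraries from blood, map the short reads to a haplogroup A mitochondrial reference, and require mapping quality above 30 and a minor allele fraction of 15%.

Library amplification errors are the usual concern, but PCR-free preparation deals with those. Less obviously, your groups vary in how closely they resemble the standard they're scored against. A score that picks up such a side trait promotes whoever has most of it. Bacterial surfactant halos, for instance, probably favour strains whose molecules simply travel well.

I suspect that herds rich in haplogroup C will look falsely heteroplasmic. In donkeys, a reference from another deep lineage inflates mixed sites despite high depth and your very filters.

Check this in goats before filtering any animals out. Assign lineages from the first mapping, choose complete references near the roots of A and C, and map everyone to each with identical settings. Bias should appear as extra mixed or missing sites on the foreign reference. Then compare herds using each goat's own-lineage alignment.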